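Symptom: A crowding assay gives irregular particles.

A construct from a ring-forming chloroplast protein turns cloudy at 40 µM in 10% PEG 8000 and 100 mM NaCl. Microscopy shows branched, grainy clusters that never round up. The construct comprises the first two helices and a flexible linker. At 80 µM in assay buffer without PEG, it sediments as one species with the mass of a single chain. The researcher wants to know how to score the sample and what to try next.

**Diagnosis:** Score this condition as aggregation.

Such clusters can be a false negative when a protein enters the assay as large, stable oligomers. Its flexible segments may then be held within the assembly, and the remedy is to dissociate it in urea beforehand and keep enough urea present during crowding. The parent protein's rings make that worth considering. This construct, however, sediments as a single chain at twice the assay concentration. The PEG was added to free subunits, so the images can be taken at face value and no disassembly step is called for.

**Action:** Continue with an ordinary screen.

1. Spin the stock to remove debris, and measure the concentration of the supernatant.

2. Inspect the protein without PEG, and the PEG solution without protein. Particles in either suggest a storage or reagent problem.

3. Try gentler crowding, such as 2.5%, 5% and 7.5% PEG, with 5, 10, 20 and 40 µM protein. Strong attraction can trap a protein in clusters where weaker attraction would allow droplets.

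4. Repeat promising combinations at 25, 100 and 300 mM NaCl, holding the pH constant. Mix promptly so that the protein does not sit in pockets of concentrated PEG.

5. Measure turbidity at 350 nm after five minutes at room temperature, then examine each sample by differential interference contrast after fifteen. Label it clear, aggregated or droplet-containing from its appearance, because scattering alone cannot separate the last two.

6. Follow up any spheres by watching them merge or wet the glass, or by measuring photobleaching recovery.

**Reporting:** If the grid contains only clear samples and clusters, state that this construct formed no droplets over the range tested. Limit that conclusion to the construct, since the full-length protein has additional regions and would need its own assay.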